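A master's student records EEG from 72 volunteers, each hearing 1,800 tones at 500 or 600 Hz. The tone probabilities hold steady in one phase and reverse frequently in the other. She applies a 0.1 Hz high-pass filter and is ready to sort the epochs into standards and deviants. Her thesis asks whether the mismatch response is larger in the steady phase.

Which tones should she label?

In both phases, deviants are pitch changes after at least two identical tones, and standards are each run's third tone.

Why not require the conventional five predecessors?

That roughly halves her trials, leaving 50–60 per tone type and phase. With gentle filtering, this shows the mismatch clearly but can miss the smaller, noisier difference between phases.

How can she check this choice, which rests on one paradigm?

She should prespecify two, then repeat with five. A similar estimate with a wider interval suggests that five lacks power.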